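A droplet of dilute gel can break apart on a shaker. Yet dilute gel wins when blood vessel cells are tested in gel alone. Denser gel proves its worth only in real use, where it survives shaking and gradually delivers the cells to a brain organoid's surface.

Sorting the fungus Trichoderma for better enzyme secretion has a similar trap. Improved variants can resemble the parent as germlings and stand out after days of induction, probably because secretion is by then heavy enough to expose their advantage. Both simplified tests omit the circumstances in which the candidate matters.

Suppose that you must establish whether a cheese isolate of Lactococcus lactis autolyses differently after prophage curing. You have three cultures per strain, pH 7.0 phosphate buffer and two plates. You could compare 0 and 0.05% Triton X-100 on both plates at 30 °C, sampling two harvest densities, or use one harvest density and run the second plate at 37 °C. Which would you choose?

Match the parts first.

| Case | Undemanding test | Added demand | What could be missed |
|---|---|---|---|
| Gel | Gel alone | Organoid and shaking | The better carrier |
| Fungus | Germlings | Prolonged induction | Improved clones |
| Lactococci | Plain buffer, 30 °C | Warming | Altered autolysis |

The first design risks a false "no difference", because little lysis occurs in plain buffer at 30 °C. The table cannot predict a further problem: Triton can conceal strain differences, possibly by permeabilizing the membrane. The added demand must therefore be tested without it.

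Choose the second design, with detergent-free 37 °C as a main comparison. Harvest at OD600 0.6, wash, resuspend to about 0.7, and distribute every culture across all four conditions. Read every 15 minutes, compare strains within each condition, and repeat on another day. The evidence covers one strain family, so allow for either direction, and confirm any difference in cheese before claiming it there.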